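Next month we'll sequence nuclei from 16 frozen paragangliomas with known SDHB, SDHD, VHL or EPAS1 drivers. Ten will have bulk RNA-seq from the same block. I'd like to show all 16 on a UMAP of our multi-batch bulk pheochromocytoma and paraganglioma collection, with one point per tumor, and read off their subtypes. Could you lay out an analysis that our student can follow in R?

The usual approach is to collapse all of a tumor's nuclei into one profile, and its weakness is that normal nuclei sometimes move that point away from the tumor's bulk sample. Most points land correctly. For those that stray, collapsing only the neoplastic nuclei restores the match, despite the map being made from whole tissue. Since results differ from lab to lab, your student should try both on your material.

1. Annotate the nuclei with markers, and use inferred copy number to confirm which are neoplastic. Expect anything from almost no stromal and immune nuclei to about three quarters.
2. Create two sets of 16 summed profiles, one unfiltered by cell type and one neoplastic-only.
3. Bring both onto the collection's target distribution by quantile normalization.
4. Regress each reference gene on batch and driver genotype. Samples lacking a genotype, or belonging to the adrenal cortex admixture cluster, get zero weight.
5. For each gene within each set, calculate offset = mean(expression − reference coefficient for that sample's genotype), then subtract the offset.
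6. Restrict the analysis to fully observed reference genes with a coefficient of variation above the median plus 3 median absolute deviations.
7. Supply any gene missing from a new profile as the mean of the 15 bulk samples nearest by cosine distance, then mean-center.
8. Train the UMAP on bulk samples alone, using uwot with n_neighbors = 15, min_dist = 0.1, n_epochs = 1000, metric = "cosine", nn_method = "annoy" and ret_model = TRUE. Place both sets with umap_transform and note the subtypes of their bulk neighbors.
9. For the ten paired tumors, list each version's subtype call and its correlation with the matching bulk profile.

If the versions agree with bulk equally well, plot either. If one does better across the ten, use it for the figure and for all 16 calls.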